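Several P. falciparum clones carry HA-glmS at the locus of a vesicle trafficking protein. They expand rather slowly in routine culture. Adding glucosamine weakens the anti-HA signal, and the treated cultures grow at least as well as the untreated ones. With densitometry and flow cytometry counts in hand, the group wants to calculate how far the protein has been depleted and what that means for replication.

Most people would divide the treated HA signal by the untreated signal and subtract from one. To see what this misses, follow the protein through the experiment.

The parent makes an amount A. Editing changes this to A × B, where B need not equal one. Glucosamine then reduces it to A × B × r. The HA ratio returns only r, whereas depletion from wild type is 100 × (1 − B × r) percent. Should editing double expression and treatment halve it, depletion is zero.

B must therefore be measured, as untreated clone divided by untreated parent. There is too little evidence across loci to guess it, and the parent has no HA to detect. Probe parent and clones, with and without glucosamine, using an antibody to the native protein. Harvest at least three biological replicates by developmental stage, since cycle lengths may differ, and normalise for loading.

Follow growth in all four groups, ideally for three cycles or more. If B is high and treatment moves the slow clones towards parental growth, suspect that it is relieving overexpression. If B is about one, the original calculation holds.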